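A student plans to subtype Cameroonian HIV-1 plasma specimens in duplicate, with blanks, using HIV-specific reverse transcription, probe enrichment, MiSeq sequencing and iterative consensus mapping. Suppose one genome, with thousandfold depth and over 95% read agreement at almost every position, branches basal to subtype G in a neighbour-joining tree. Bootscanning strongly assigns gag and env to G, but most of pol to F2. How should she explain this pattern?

A whole-genome tree forces one history onto every site. A genome that is mostly G but partly F2 is therefore pulled towards the base of G, without being an ancestral lineage. Could coinfection have produced an artificial mosaic? Two subtypes would normally give many mixed positions, whereas read agreement here is high almost everywhere. Concordant duplicates and clean blanks would further argue against a laboratory artefact. Both subtypes circulate in Cameroon, and reverse transcriptase readily switches templates.

She should report a G/F2 intersubtype recombinant, with G-derived gag and env and largely F2-derived pol, comparing its breakpoints with known circulating forms before calling it unique.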